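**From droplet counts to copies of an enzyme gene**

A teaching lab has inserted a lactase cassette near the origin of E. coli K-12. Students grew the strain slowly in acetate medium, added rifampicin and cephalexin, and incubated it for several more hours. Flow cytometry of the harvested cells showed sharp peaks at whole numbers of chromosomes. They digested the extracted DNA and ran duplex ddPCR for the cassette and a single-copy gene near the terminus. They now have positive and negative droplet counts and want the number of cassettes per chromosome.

The calculation follows from how molecules enter droplets and how many molecules the cells supplied.

**Step 1: Convert droplets to concentration.** Molecules are distributed at random. If a droplet receives λ targets on average, its chance of receiving none is e^(−λ). For each channel, therefore:

λ = −ln(negative droplets/total droplets)

**Step 2: Relate concentration to chromosomes.** Let k be the number of cassettes per chromosome. Let N_site and N_reference be the abundances of the insertion site and the reference locus in the extract. Both assays share the same droplets, so volume cancels:

λ_cassette/λ_reference = k × N_site/N_reference

**Step 3: Ask when the last factor differs from 1.** During steady growth, a locus copied t hours earlier than another is more abundant by 2^(t/τ), where τ is doubling time. With replication time C and fractional distance x from origin to terminus:

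N_site/N_reference = 2^[(C/τ)(x_reference − x_site)]

Slow growth does not force this toward 1, because C can also be long. If replication takes about half a doubling time, an origin locus reads about 1.4 against the terminus. DNA from replicating cells therefore calls for a neighboring reference and a wild-type measurement of the bias.

**Step 4: Apply this to the sample.** Rifampicin blocks new rounds of replication while existing forks finish, and cephalexin blocks division. The sharp peaks at whole chromosome numbers show that the forks did finish. Every completed chromosome supplies one insertion site and one reference locus, however many chromosomes a cell contains. Thus N_site/N_reference is 1, and:

k = λ_cassette/λ_reference

**Step 5: Calculate as usual.** The students should check their blanks and cluster separation, compute the ratio for each replicate, and report its mean and scatter. Their terminus reference is suitable without correction. A value near 1 means one cassette, and a value near 2 means two. PCR across the locus or sequencing can then confirm the structure.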